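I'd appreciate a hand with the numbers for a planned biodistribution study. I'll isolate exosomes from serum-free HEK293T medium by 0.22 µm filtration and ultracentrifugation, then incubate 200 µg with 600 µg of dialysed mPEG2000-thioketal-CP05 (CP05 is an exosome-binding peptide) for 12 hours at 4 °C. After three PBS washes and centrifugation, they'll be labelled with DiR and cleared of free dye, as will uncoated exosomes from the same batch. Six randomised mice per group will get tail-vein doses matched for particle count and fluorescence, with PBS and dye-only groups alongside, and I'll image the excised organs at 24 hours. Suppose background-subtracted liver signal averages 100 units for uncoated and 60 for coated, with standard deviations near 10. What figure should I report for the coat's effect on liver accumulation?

Let's put the arithmetic up first. We have a difference of 40 units and a coated-to-uncoated ratio of 0.60. With six mice per group and standard deviations of 10, the standard error of the difference is about 5.8, giving a 95% interval of roughly 27–53 units. For the percentage reduction, allowing for uncertainty in both means, we get roughly 30–50%.

Now we ask whether the extra handling could have produced that drop. Repeated pelleting can aggregate vesicles or remove loosely attached proteins. However, peptide binding at 4 °C and PBS washes are mild, and both preparations have already been ultracentrifuged. Particle losses are covered by matching the doses afterwards. Aggregated or damaged vesicles also tend to be cleared more readily by the liver, so handling is more likely to hide a little shielding than to create a 40% reduction.

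Next we consider whether the coat changes DiR labelling. We would need a large difference in brightness per particle or in free dye, and matching both count and fluorescence after dye removal makes that unlikely. The dye-only group provides a further check.

We can therefore report that the coat reduced liver accumulation by about 40%, with a 95% confidence interval of roughly 30–50%, measured as ex vivo DiR signal at 24 hours. Alongside it we give the group values, 60 ± 10 versus 100 ± 10 units (mean ± SD, six mice each).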